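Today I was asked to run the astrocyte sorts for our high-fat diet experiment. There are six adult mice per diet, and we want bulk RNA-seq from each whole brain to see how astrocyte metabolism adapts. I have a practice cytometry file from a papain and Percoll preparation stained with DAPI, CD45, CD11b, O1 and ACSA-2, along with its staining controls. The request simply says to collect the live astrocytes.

A quick sort of everything ACSA-2-positive would pass off neuronal and endothelial transcripts as astrocyte expression. Both ride in with intermediate-staining events, even after live, singlet, CD45, CD11b and O1 gating. Few neurons survive, but their fragments may escape DAPI.

I'll plot the bright and intermediate events from the practice file on forward versus side scatter, cut where their profiles diverge, and take only bright cells from both diets. First I'll check by qPCR that Syt1 and Tie1 are very low there, against broadly gated and unsorted material.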